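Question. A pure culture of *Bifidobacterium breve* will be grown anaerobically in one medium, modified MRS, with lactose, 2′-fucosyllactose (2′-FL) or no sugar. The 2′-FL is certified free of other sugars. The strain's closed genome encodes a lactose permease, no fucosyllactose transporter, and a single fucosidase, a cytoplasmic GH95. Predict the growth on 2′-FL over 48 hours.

Model answer. Contaminating lactose could give spurious growth, but the certified purity removes that concern.

Judging an ability under a single condition is more troubling, because conditions can conceal what a cell is equipped to do. *Clostridium perfringens*, whose GH95 is predicted to be secreted, can look negative in Reinforced Clostridial Medium yet consume 2′-FL in yeast-Casitone medium.

Concealment, however, requires an ability to conceal. Either the enzyme must get out or the sugar must get in. This strain keeps its enzyme inside, lacks the transporter, and has no partner to cleave the sugar for it.

Expect good growth on lactose and no more on 2′-FL than without sugar. Run the experiment as planned and report the growth result with its conditions. This GH95 gene gives no reason to try further media.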